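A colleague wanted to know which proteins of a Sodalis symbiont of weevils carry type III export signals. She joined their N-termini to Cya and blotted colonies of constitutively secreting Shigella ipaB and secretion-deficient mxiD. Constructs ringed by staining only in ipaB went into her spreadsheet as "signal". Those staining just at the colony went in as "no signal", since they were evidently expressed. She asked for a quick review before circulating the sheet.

Change every "no signal" entry to "pending" and test those constructs in broth. A ring demonstrates export, but a well-expressed fusion can be exported without forming one, so the sheet may omit many real signals.

Spin down exponential cultures of both strains, concentrate the supernatants about 25-fold relative to the pellets, and immunoblot for Cya. Reprobe each construct's samples. The cytosolic cAMP receptor protein should remain with the cells, ruling out lysis, and IpaD should appear in the ipaB supernatant, confirming working secretion.

Then weigh each band against expression, because concentration can reveal traces of any abundant protein. The exported share is (S/c)/(S/c + P). S and P are unsaturated supernatant and pellet intensities, and c is the culture volume represented in the supernatant lane divided by that in the pellet lane. There is no validated threshold, so include known secreted and non-secreted fusions.

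Enter "signal" for a clear share in ipaB alone, and "no signal" for nothing, or a mere trace despite heavy expression. Failed expression, failed controls or release from mxiD leave the entry unresolved.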